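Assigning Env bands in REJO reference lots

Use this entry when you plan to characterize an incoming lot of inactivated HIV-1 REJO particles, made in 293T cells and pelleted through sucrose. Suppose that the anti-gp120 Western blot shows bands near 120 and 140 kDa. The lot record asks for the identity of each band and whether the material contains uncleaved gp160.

1. Load three parallel blots with the lot, Env-free particles and known gp160. The Env-free lane reveals nonspecific staining.

2. Probe the first with anti-gp120, and adjust the gp160 load for all three until its signal matches the upper band's. An overloaded standard cannot show whether an antibody would detect the amount in your sample.

3. Probe the second with the anti-gp41 cocktail of 181-D, 240-D, 246-D, 167-7, 1367, 2295 and 2556, at 1 µg/ml each. In this material it stains free gp41 strongly and leaves the doublet blank. By itself, that shows only that some Env is cleaved.

4. Probe the third with 2F5 at 2 µg/ml. This is the step that matters most. The antibody binds the gp41 membrane-proximal external region, and it stains free gp41 and, faintly, the upper band, but not the lower. Stopping at the cocktail would hide this evidence of precursor.

5. Compare the upper band with the standard. Similar 2F5 staining, absent from the Env-free lane, supports precursor. If the cocktail detects the matched standard, its failure to stain the upper band does count against precursor. If it misses the standard too, its negative excludes nothing.

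6. For further support, digest an aliquot with PNGase F under reducing conditions. Expect anti-gp120-reactive products near 60 and 90 kDa, which fit deglycosylated gp120 and gp160 without settling the assignment. Endo H is no substitute, because it lowers the signal only to about 90 kDa.

7. Complete the record without converting band shares into percent cleavage, since the upper band might be largely a gp120 glycoform with a little precursor. Never enter "all gp120" from the cocktail alone. Unless the controls argue otherwise, enter the lower band as likely gp120 and the upper as probably containing uncleaved gp160.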